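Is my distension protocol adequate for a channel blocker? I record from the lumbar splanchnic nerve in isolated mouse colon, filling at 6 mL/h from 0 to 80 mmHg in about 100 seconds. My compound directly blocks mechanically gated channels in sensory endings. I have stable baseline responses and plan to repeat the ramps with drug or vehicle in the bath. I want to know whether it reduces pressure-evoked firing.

**Best answer:** The usual 100-second ramp has a flaw: the firing it evokes has no detectable substance P component, so it can miss inhibitors of peptide release or signalling. Those drugs call for about ten minutes of slow filling to 120 mmHg.

Your compound, however, blocks the channels that convert stretch into firing, and a brief ramp engages those directly. Keep your protocol. Express treated responses as a percentage of each preparation's baseline, compare the drug and vehicle pressure-response curves, and confirm that compliance has not changed.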